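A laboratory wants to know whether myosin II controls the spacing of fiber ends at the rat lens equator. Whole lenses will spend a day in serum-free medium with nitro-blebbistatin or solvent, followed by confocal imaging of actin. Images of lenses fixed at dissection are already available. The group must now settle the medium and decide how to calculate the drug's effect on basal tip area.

Let A(f, d) be tip area at FGF2 concentration f and drug dose d, and let A₀ be the fresh value at the same distance from the fulcrum. A treated lens experiences both culture and drug, so:

A(f, d) − A₀ = [A(f, 0) − A₀] + [A(f, d) − A(f, 0)].

The second bracket is the usual comparison with vehicle. However, it still depends on f. FGF2 suppresses protrusions and packs tips together, so an excess can conceal a drug response even with matched controls. To study normal fibers, choose f so that the first bracket approaches zero.

Omitting FGF2 fails because packing deforms and extra protrusions grow. In mouse lenses, the balance lies near 1 ng/mL, and 5–25 ng/mL already compresses tips. The 100 ng/mL used for explant differentiation is therefore a poor guide.

These largely qualitative values are unverified in rats. Compare 0, 0.5, 1 and 5 ng/mL, requiring smooth youngest tips and retained posterior lamellipodia as well as matching area. Then titrate d in that medium, starting around 40 µM (S)-nitro-blebbistatin, since 50 µM makes mouse fibers abnormal.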